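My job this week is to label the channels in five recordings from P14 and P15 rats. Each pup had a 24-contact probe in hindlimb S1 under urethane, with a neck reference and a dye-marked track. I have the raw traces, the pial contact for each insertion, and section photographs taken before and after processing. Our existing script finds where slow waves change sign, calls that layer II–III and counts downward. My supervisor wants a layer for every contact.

The script's anchor is an adult one, and I cannot use it here. Adults reverse near 400 µm, but these pups should reverse around 750–900 µm, in layers IV–V. Their layers are already about adult thickness. What differs is that middle-layer synaptic currents are immature, leaving layer VI dominant. The script would label deep contacts as superficial, and scaling for a smaller brain would worsen the depth error.

I will align each recording to the pia, compute mean squared voltage at 0.5–3 Hz, and confirm opposite signs across the trough. I should expect a broad minimum and possibly no distinct deep peak. I will report the median reversal depth and its spread.

The labels will come from the dye tracks. I will divide histological depths by the shrinkage factor, √(area after/area before). For ambiguous profiles, I will compute −[V(z+h) − 2V(z) + V(z−h)]/h², with depth z and spacing h, expecting mainly deep sinks.

The juvenile depths rest on few animals, so my own tracks must confirm them before the reversal becomes our anchor.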